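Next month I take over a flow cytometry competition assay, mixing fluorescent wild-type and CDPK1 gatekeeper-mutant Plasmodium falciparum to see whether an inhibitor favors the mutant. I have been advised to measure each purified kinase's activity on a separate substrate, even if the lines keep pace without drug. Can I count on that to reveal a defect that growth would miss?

Yes. Substrate phosphorylation exposes a roughly twofold loss in gatekeeper-mutant CDPK1 even though the parasites multiply normally. Those parasites gain no drug resistance, so a mutant that fails to take over my mixture would not prove off-target action. The assay shows the weakness without explaining the drug response. I will normalize its rates to enzyme amount and not rely on autophosphorylation. Before interpreting any lack of enrichment, I will also compete two independent clones against wild type, run an unrelated drug and measure CDPK1 inhibition in treated cells.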